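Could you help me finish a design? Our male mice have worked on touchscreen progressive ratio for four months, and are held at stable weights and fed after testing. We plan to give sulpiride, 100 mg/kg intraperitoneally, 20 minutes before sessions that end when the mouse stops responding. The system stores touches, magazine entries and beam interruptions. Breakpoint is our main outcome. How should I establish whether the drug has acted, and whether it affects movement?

Most people would worry first about fluctuating hunger, but stable weights and feeding after testing take reasonable care of that.

I would think harder about how much of what you record is habit. Behaviour that has been cued and rewarded for months can carry on through a degree of dopamine blockade that cuts ordinary roaming. Training probably confers the resistance, though that explanation hasn't been tested directly here. Your mice have practised touching, collecting and going back to work, so breakpoint and the usual motor controls, collection latency and post-reinforcement pause, could all look normal together. You would then answer no to both of your questions, and be wrong twice.

Write down one expectation for the task and another for spontaneous activity. At your dose and delay, expect performance to hold and beam-break rates to drop by something like a quarter to a third, treating that size as a loose guide.

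Give this experiment its own vehicle days. Convert interruptions to counts per minute, since your sessions will differ in length, and keep front, rear and magazine apart. A fall at the front alone suggests altered engagement, while a fall everywhere suggests general motor suppression. If activity drops and breakpoint doesn't, regard the drug as active, and try waiting 40 minutes before you consider giving more.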